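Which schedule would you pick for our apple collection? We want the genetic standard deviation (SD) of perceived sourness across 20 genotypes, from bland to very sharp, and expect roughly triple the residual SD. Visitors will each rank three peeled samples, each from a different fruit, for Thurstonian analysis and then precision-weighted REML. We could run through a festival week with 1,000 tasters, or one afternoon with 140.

Skin colour commonly sways tasters, but peeling removes that cue.

The weak point is using comparisons with nearly certain outcomes to measure a range. Only the occasional contrary verdict puts a limit on a gap. If there are too few, the outermost items are estimated so loosely that weighting leaves them almost no say.

An afternoon gives each apple 21 tastings, in which the sharpest and blandest may never be displaced. You would probably sort the collection well while understating its range of flavour.

I'd take the week, with 150 tastings each. Two-stage ranking analysis tends to underestimate genetic SD from about double the residual SD upward, where more than 100 replicates may be necessary. About 30 are generally adequate only below that. Since these figures were worked out for farm trials, simulate your tasting at ratios of three and four, convert to ranks and repeat both stages. Confirm that 150 gives acceptable bias and few failed fits before you pick the fruit.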